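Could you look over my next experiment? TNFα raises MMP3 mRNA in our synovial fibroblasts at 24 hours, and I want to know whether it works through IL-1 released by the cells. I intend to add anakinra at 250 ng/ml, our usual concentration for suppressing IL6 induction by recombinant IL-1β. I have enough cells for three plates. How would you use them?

Choose the anakinra dose using MMP3. If it saturates at less IL-1 than IL6 does, leftover signaling could keep it fully induced while IL6 plunges.

On plate one, dilute IL-1β until MMP3 induction disappears. On plate two, take a dose that maximally induces MMP3 and covers plausible endogenous exposure, then increase anakinra until MMP3 approaches baseline without toxicity. On plate three, test vehicle, TNFα and IL-1β with and without that concentration. An unchanged TNFα response supports receptor independence only if IL-1β-driven MMP3 is blocked alongside it. Otherwise, report the question as unresolved.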